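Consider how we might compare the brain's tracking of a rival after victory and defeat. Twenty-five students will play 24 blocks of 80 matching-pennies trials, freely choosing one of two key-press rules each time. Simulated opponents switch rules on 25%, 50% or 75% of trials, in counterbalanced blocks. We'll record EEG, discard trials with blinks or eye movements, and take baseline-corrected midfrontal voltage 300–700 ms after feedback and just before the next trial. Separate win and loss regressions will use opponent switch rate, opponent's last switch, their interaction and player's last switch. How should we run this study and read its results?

Let's follow the signal from the opponent's move to our coefficient. The player infers that move from feedback, and cortical activity reaches the scalp mixed with reward responses and plans for the next choice.

Could planning masquerade as tracking? If players exploit the opponent mainly after wins, switch preparation will correlate with opponent rate mainly after wins too. But suppose, roughly, that switching probability differs by 0.3 between extreme opponents. Preparation would then need to be over three times the observed rate effect to explain it all. That seems unlikely just after feedback, though more plausible near the next trial. We can add the upcoming switch and its interaction with rate, reporting both models because choice is partly a consequence of tracking.

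Next we discard eye artefacts. We start with about 960 trials per outcome per person, so moderate losses are tolerable. Selective blinking would have to remove much of a condition to matter, which retention counts will reveal.

Then we subtract the baseline, leaving behind any steady representation of opponent rate. A baseline taken after feedback could even copy the early effect, inverted, into the late window. Using the same 200 ms before feedback for both windows avoids that, and leaves us measuring feedback-related change.

So we can run the study as planned, with a fixed interval long enough to separate the windows. We centre the predictors, fit each student's regressions, and test win versus loss coefficients directly. Because the same opponent move calls for opposite player actions after winning and losing, we compare strength as well as sign. Weaker opponent coefficients after losses, surviving adjustment for upcoming choice, would mean that midfrontal activity reflects the rival less after defeat, especially lastingly if the late window agrees. They would not show that the knowledge itself has been erased.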